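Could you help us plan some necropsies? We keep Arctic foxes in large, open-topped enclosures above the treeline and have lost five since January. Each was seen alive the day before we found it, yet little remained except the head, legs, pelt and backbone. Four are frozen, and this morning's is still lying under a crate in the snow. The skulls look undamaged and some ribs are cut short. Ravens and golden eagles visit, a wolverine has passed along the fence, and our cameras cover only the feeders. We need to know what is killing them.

Start with the mouths, and do today's fox before you move it. A fox gripped by an eagle may bite back and retain feathers. Birds can eat away the fatal wounds in a few hours, so a search confined to wounds that bled is likely to miss some eagle kills.

1. Write down whether the jaws are closed, as material behind closed teeth is less likely to have entered after death. Open them and look between the teeth, inside the cheeks, around the tongue and down the throat. Let the frozen heads thaw first.
2. Photograph any feathers before touching them. Transfer them with clean forceps to dry, labeled envelopes, using different envelopes for feathers from the snow. Save foreign hair as well, though its usefulness is untested.
3. Swab wound edges for DNA, then skin the head, neck and forequarters. Search the top of the neck and the shoulders especially, turning over every loose flap. Look for punctures ringed by hemorrhage, and separate talon holes from the paired, crushing marks of canines.
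4. Examine the bare skull, but keep eagles under suspicion even if it is unmarked.
5. Look for tooth marks on the ribs before suspecting the wolverine. Eagles also cut ribs, and either way this tells you only who ate.
6. Send the feathers to a specialist or a DNA laboratory, since they could come from ravens or a bird the fox ate.
7. Call a death eagle predation if talon wounds bled. Call it probable if the mouth holds eagle feathers and nothing points to a different killer. With feeding signs alone, leave it undetermined. A featherless mouth excludes nothing, and ample fat only argues against starvation.

Give your totals both including and excluding the probable cases. The evidence behind these signs is thin, and nobody knows how often they mislead, so compare each verdict with tracks and struggle marks, and widen your camera coverage.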